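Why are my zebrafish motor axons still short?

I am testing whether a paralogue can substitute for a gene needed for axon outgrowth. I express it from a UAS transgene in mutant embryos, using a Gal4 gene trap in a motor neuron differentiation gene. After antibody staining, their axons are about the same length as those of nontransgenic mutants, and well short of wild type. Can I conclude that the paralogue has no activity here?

Best answer: You first need mutants carrying the same Gal4 insertion without the UAS transgene. The trap may disrupt a gene these neurons need, shortening mutant axons further even if ordinary carriers look fine. Your paralogue could be recovering that much length and so appear to do nothing.

Measure Gal4-only mutants (D) beside their expressing siblings (R), with one driver copy in each. Judge rescue from the mean difference R − D and its confidence interval. Until then, you have shown only that normal length was not restored.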